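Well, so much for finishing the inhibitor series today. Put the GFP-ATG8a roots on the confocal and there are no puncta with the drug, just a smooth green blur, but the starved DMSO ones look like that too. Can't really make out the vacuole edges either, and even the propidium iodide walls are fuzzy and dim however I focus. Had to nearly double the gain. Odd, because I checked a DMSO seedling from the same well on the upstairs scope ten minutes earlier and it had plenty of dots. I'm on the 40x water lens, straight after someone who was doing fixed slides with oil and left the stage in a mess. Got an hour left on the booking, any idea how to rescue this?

You almost certainly have oil on the water lens. Fuzzy propidium iodide walls point to the optics, and the upstairs check says your seedlings are fine.

1. Remove the slide, wipe the stage and blot the lens with lens tissue. Wipe gently with fresh tissue and the facility's approved solvent, usually ethanol or isopropanol, once per piece, until no smear remains.
2. Mount a fresh DMSO seedling under a new No. 1.5 coverslip, since the old one will put oil straight back. Add fresh immersion water without bubbles.
3. Check that the stage insert sits flat and any correction collar is at 0.17, then return to your usual gain. Crisp walls and puncta mean you're back in business.
4. If it's still blurry, confirm the pinhole is at 1 Airy unit and try the dry 20x. A sharp image there implicates the 40x, so clean it once more and tell the facility manager.

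Give this fifteen minutes, then move the whole series upstairs if necessary. Either way, image DMSO and the top dose first, fill in the others as time allows, and note treatment times. Mount each seedling just before imaging, because sitting under a coverslip stresses roots.

Don't score the blurred images, since the missing puncta tell you nothing about the drug yet.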